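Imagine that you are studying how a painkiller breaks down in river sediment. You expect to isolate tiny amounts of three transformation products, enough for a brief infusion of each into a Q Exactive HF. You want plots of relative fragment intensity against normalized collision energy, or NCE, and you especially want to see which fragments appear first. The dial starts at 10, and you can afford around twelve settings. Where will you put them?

Many of you will want 10, 11, 12 and so on. Now, when lipid mediators are run on this machine, their ion proportions often hardly move until about 18. Should your products act that way too, you would empty the vial before anything happened.

So scout first. Take about fifteen scans each at 10, 14, 18, 20 and 24. If the bottom three differ beyond noise, keep sampling low. If nothing moves, go higher. If movement starts at, say, 18, try completing the series with 22, 27, 32 and 40, heading toward 60 if a fragment keeps climbing. Show any flat portion as measurements, and use a fitted curve only past its end.

Yes, at the back? "Is that short series guaranteed to be as good as measuring everything?"

No, equal accuracy hasn't been established. With enough material you could compare it against a two-minute sweep of every setting from 10 to 60. You haven't enough, so scout each product and spend what remains where its spectrum changes.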